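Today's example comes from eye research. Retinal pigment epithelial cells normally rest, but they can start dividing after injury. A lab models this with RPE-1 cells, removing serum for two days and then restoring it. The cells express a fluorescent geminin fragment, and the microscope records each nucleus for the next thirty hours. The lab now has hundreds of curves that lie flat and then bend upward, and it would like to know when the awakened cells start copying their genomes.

What does that bend tell you? It tells you that APC/C-Cdh1 has switched off. In cycling cells, replication begins at around the same time. You might even guess that it is already underway, since fluorescent proteins take a while to mature. Yet when MCF10A breast cells emerge from mitogen starvation, detectable EdU incorporation trails the bend by about an hour. Read the bend as S phase and you call it early. Replication stress may be responsible, although that is unproven.

That hour comes from limited work in a single line, so the essential thing is to measure the gap in these retinal cells, under this starvation protocol. Here is how.

First, locate each bend by fitting F(t) = a + b·t + c·max(0, t − t0) near the start of the sustained rise. That is just a baseline with an extra slope beginning at t0. Stick with this detector, because a different one would give you a different gap.

Second, film released and cycling wells side by side. When many cells are entering S phase, add EdU for 10–15 minutes, fix immediately, and connect every stained cell to its curve.

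Third, ask how long before fixation each cell reached t0, and group the answers into bins 20–30 minutes wide. You want more than fifty cells per bin.

Fourth, plot each condition's median EdU across the bins. The point where it leaves the level of reporter-low G1 cells for good is the delay, d.

Finally, compute t0 + d − release time.

Before you trust the result, see whether cycling cells give a d near zero and whether repeats agree. Put single-cell EdU on a log axis too, because a median can conceal early starters, and very slow synthesis can go unseen. You have estimated when synthesis becomes detectable in a typical cell. For the second cycle, you would measure again.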